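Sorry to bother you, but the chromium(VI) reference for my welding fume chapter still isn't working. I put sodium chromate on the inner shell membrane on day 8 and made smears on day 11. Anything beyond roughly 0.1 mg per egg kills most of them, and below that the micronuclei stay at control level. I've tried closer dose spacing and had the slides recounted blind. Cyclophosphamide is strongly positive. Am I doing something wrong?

Probably not. Your cyclophosphamide response and blind recount suggest that the assay works, and my best bet is that chromate kills day-8 embryos at doses too low to induce micronuclei. Try a single dose on day 9, still sampling on day 11. Embryos a day older can tolerate roughly twice as much chromium(VI), which may be enough to reveal the response, though you'll need to confirm that with your salt.

I'd stop adjusting the day-8 spacing and allow one more experiment:

- Range-find afresh on day 9, from 0.05 to 1.6 mg per egg in twofold steps. Reusing your old doses would waste any extra tolerance.
- Test at least three doses up to the highest leaving at least 40% alive. Don't split them over days 8, 9 and 10, which can raise the total without improving detection.
- Include matching vehicle and cyclophosphamide groups, and dose enough to score six survivors per group, up to 18 eggs at toxic doses.

Make the solution fresh in water, and check whether your salt is anhydrous or the tetrahydrate, as they contain about 32% and 22% chromium. If you're following a published egg result, compare doses as chromium and match its route and timing exactly. Chromium(VI) is readily reduced outside cells to chromium(III), which enters them poorly. If you have access to ICP-MS, chromium in washed blood cells would show whether it reached the circulation. The proportion of polychromatic cells is too insensitive to tell you that.

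If the day-9 run is flat too, write it up as negative up to the toxicity limit under your conditions, and keep cyclophosphamide as the assay control. Then test chromate and your fume samples in a cell culture micronucleus assay, where chromium(VI) is reliably positive. The egg work still belongs in your chapter, because it shows that a negative fume result on a schedule that misses chromate can't rule out chromium(VI) genotoxicity.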